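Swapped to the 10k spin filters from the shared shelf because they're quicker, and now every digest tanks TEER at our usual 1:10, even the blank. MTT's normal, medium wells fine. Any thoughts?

I'd suspect the cutoff, especially if your old filters were 3 kDa. A 10 kDa membrane holds back intact enzymes, but its filtrate can still drop TEER at 1:10, even for a blank, possibly through bile micelles or enzyme fragments. Normal MTT doesn't rule it out, because junctions can open without cells dying. Filtering at 3 kDa (4,000 × g, 60 minutes, 4 °C) generally preserves the barrier at that dilution, though this varies between labs, so check it yourself.

The other good possibility is something washing off the new filters. Many ultrafiltration membranes come with glycerol and sometimes sodium azide, which end up in the first filtrate. Rinse with two full volumes of water and one of buffer, spinning and discarding each, then load the sample before the membrane dries. Check the label too, for membrane material and that they really are 10 kDa.

To tell these apart, put plain buffer through rinsed and unrinsed filters, and split one blank digest between rinsed new filters and your old method, adding 3 kDa if that was something else. Apply everything at 1:10, follow TEER over your usual exposure, and check osmolality if you can. If only unrinsed buffer causes a drop and the rinsed blank is fine, rinsing solves it. If both buffers are fine but the 10 kDa blank fails, it's digest carryover, so switch back or try 1:20 to 1:40. If the old method fails too, look at your bile and pancreatin batches.

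Rinsing won't rescue digests you've already filtered, so start again from unfiltered aliquots, and check analyte recovery if you change cutoff.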